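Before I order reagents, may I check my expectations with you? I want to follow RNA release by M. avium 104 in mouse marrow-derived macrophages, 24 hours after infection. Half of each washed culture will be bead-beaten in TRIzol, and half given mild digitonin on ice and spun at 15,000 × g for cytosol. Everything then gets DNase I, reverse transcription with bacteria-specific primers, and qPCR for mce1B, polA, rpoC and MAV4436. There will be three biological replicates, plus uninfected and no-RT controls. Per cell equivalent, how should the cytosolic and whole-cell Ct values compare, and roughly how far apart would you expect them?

The obvious expectation is that the cytosol gives higher Ct values for all four genes. Bead-beating recovers RNA from inside the bacteria as well as anything they have released, whereas the digitonin supernatant should hold only the small share that has escaped. Each tenfold difference costs about 3.3 cycles at good efficiency, so if roughly 0.1 to 3% of a transcript is cytosolic, the gap would be about 5 to 10 cycles. That percentage is my estimate, and it could differ between genes.

What could undo this is bacteria breaking open and spilling RNA into the supernatant. To erase the gap, though, most of them would have to lyse. Digitonin works by binding membrane cholesterol, and mild treatment on ice should do essentially nothing to the waxy mycobacterial envelope, which is why the other half needs beads. Intact bacteria will pellet at 15,000 × g, so just leave a little liquid above the pellet. Some may die inside the macrophages, but M. avium largely survives the first 24 hours, and mRNA from dead cells tends to decay quickly. That could contribute to a faint signal, since this assay measures where the RNA is and not how it got there, but it would not bring the cytosol near the whole-cell value.

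So the straightforward expectation holds. Per cell equivalent, expect cytosolic Ct values roughly 5 to 10 cycles later than whole-cell values. For example, a whole-cell Ct of 24 would correspond to about 29 to 34, and the scarcest transcripts may approach the detection limit. Uninfected and no-RT controls should be negative or come up well after that. I would go ahead and order.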